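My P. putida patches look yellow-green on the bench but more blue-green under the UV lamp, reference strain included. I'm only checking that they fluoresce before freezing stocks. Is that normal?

Yes, that's normal. Pyoverdine looks yellow-green in room light because it absorbs violet and blue, whereas under UV you see its emitted fluorescence, which is blue-green. Your reference strain looks the same, so score the patches as fluorescent and go ahead with freezing your stocks.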